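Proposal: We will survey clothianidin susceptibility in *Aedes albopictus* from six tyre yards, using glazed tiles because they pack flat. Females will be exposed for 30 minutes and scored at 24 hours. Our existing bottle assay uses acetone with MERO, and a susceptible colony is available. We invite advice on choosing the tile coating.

Review: This moves a formulated compound onto a new material. Potency measured on one material needn't hold on another, even at equal loading.

In *Anopheles stephensi*, insecticides in plain acetone transfer roughly by area, but those requiring MERO can be 10–200 times weaker on tiles, for no established reason. I can only suspect this in *Aedes*, but if it holds, your bottle recipe would suggest resistance at every yard.

Check by running colony dose-response curves in both formats. Choose the MERO level first, because clothianidin on tiles may depend heavily on it. Begin near 2000 ppm, provided that adjuvant-only controls show your species tolerates it. Then cover 500 to about 0.006 mg/m² in fivefold steps, refining the transition on independently coated batches. Adopt twice the tile LC99.9 provisionally, keep MERO, volume and timings constant, and retain standard bottles for reporting.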